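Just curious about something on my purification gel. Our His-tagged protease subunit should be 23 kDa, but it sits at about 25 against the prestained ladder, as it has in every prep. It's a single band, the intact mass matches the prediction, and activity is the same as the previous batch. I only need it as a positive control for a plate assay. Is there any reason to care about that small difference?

No, there's no reason to care, and you can go ahead and use it as your positive control. The intact mass is a far more accurate measurement than gel position, and it matches your prediction. With a single band, the same migration in every prep and unchanged activity, you have good evidence that the protein is what it should be.

SDS-PAGE only gives an apparent mass, and being off by 10% or so is routine. Proteins differ in how much SDS they bind, and a His tag or an acidic composition can slow migration a little. Prestained ladders are also approximate, because the attached dye makes their bands run differently in different gel and buffer systems. If you're curious, an unstained ladder in the next lane would show how much of the gap comes from the markers.

Just write "23 kDa, runs at about 25" in the prep notes and save a gel image, so the next person doesn't wonder. For the plate assay, freeze single-use aliquots at −80 °C and thaw them on ice, since proteases can lose activity through self-digestion and repeated thawing. I'd only look again if a future prep showed new bands or lower activity.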